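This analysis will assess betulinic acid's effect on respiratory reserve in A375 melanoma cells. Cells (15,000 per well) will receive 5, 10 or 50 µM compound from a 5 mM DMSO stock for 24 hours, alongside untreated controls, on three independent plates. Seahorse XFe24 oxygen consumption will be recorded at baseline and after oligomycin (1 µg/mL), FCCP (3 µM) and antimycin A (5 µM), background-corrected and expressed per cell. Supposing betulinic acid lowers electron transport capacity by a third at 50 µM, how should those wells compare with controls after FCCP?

The instrument senses oxygen disappearing from the medium, so after FCCP, with the antimycin-resistant rate subtracted, I am reading how fast the chain can run on the available fuel. What else could lower that rate?

The 50 µM wells contain 1% DMSO, while the controls have none. If betulinic acid did nothing, any effect of a day in solvent would still be credited to it. However, 1% is generally tolerated by robust tumour lines for that long, and expressing rates per cell removes most of the effect of slower growth. My rough expectation is a shift of zero to ten percent. That could blur the size of a one-third loss, but is unlikely to mimic or erase it.

Betulinic acid can also cause apoptosis at this dose. Dividing by the 15,000 cells seeded would make cell loss look like lost capacity, so I take per cell to mean viable cells present at the assay. I also wonder about 3 µM FCCP, since excess uncoupler depresses respiration. To hide the difference, it would have to hold controls well below their capacity, which would probably show as a weak or collapsing rise after injection.

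I therefore expect the 50 µM wells to reach about two-thirds of the control FCCP-stimulated rate per cell, after subtracting the antimycin residual. Reserve will fall proportionally more if basal respiration holds. For illustration, with a basal rate of 100, a maximum falling from 200 to 133 cuts reserve from 100 to 33. Adding 1% DMSO wells would establish how much of the decrease belongs to the compound, but I would expect the treated wells to remain clearly lower.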